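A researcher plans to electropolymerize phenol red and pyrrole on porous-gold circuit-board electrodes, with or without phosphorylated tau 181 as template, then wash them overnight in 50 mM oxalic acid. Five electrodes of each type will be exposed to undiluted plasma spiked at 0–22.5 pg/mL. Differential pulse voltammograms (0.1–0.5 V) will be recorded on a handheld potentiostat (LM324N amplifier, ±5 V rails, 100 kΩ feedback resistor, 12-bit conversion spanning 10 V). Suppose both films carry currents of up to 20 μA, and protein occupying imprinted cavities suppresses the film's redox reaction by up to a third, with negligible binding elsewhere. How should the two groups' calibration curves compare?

My first question is whether this inexpensive potentiostat can report the currents faithfully, since clipping could flatten a real response. A current of 20 μA through 100 kΩ gives 2 V. An LM324N on ±5 V rails can swing up to roughly 3.5 V, so clipping would begin near 35 μA, comfortably above the stated maximum. The converter's step is 10 V divided by 4,096, or about 2.4 mV, which corresponds to 24 nA. Suppressing a 20 μA signal by a third removes about 6.7 μA, or roughly 270 steps. Even a differential peak several times smaller would be adequately resolved.

I also wonder about the applied potential. The amplifier's offset is a few millivolts and its bias current is tens of nanoamps, both small and fairly constant. It settles much faster than a typical pulse lasts. The potential error would need to reach many tens of millivolts, and vary between readings, to imitate or hide this suppression, so I can set that aside.

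Then there is the undiluted plasma. Fouling could suppress both films, but binding outside the cavities is taken to be negligible. Endogenous phosphorylated tau 181 could matter a little, because it can be present at levels within this range. With one plasma pool, though, it adds the same amount to every standard. That shifts the starting point and affects absolute quantification, but would erase the trend only if it already nearly filled the cavities, which seems unlikely in ordinary plasma.

I therefore expect the imprinted electrodes' peak current to fall as the spike increases, by up to about a third, possibly levelling off as cavities fill. The non-imprinted electrodes should give a nearly flat line. Plotted as percentage suppression relative to unspiked plasma, the imprinted curve should rise clearly while the control stays near zero.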